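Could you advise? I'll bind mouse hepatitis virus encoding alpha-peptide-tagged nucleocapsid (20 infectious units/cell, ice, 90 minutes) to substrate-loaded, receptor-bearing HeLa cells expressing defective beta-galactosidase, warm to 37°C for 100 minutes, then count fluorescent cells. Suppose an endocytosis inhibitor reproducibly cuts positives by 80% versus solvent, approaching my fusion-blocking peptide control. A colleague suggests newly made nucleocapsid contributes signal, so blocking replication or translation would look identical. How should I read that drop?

Your signal appears when tagged nucleocapsid reaches the cytosol and complements the defective enzyme, so your colleague's point turns on how much could be newly made within 100 minutes. The virus does encode the tag, and late in infection new protein would dominate. However, nucleocapsid is not translated from the incoming genome. The virus must first be internalised, traffic and fuse, translate and process its replicase, and make negative strands and then subgenomic messenger RNA. None of that advances appreciably on ice, and substantial nucleocapsid production normally takes several hours.

Meanwhile, each virion delivers roughly a thousand ready-made copies, and 20 infectious units per cell means still more physical particles. For a replication block to explain an 80% drop, most of your positive cells would have to depend on new protein to cross the threshold. That is implausible this early, when synthesis is at most just beginning. Cycloheximide during the warm-up would demonstrate the point, and I would expect it to leave the count largely unchanged.

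The other possibility is that the drug inhibits the enzyme or makes cells lose substrate or fluorescent product. Loading beforehand removes much of the opportunity for unequal substrate uptake, and the remaining effect would have to be large to push four fifths of the positives below threshold. Provided the cells remain intact, nothing you describe suggests that.

I would read the drop as inhibition of entry, at or before fusion and nucleocapsid delivery, consistent with this virus using endocytosis in these cells. A drug that only blocked replication or translation should not look the same. The assay does not separate uptake from trafficking or fusion itself, and because you count cells receiving many particles, 80% fewer positives need not mean exactly 80% fewer fusion events.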